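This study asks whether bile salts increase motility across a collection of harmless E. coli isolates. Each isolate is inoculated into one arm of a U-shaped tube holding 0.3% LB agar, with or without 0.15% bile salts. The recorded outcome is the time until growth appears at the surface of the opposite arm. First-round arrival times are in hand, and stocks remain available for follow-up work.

Earlier arrival will be reported as faster spreading of undetermined cause, because this much bile can soften the agar and ease passage. As that bias is poorly quantified, we will check bead sinking in uninoculated gels and apply no numerical correction.

To compare cells in equivalent gels, we will culture each isolate with and without bile, wash gently, and immediately measure early migration in bile-free tubes. A null result will not exclude a response that requires continued exposure. Conclusions about swimming will rely chiefly on speeds and motile fractions filmed in broth with and without bile.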